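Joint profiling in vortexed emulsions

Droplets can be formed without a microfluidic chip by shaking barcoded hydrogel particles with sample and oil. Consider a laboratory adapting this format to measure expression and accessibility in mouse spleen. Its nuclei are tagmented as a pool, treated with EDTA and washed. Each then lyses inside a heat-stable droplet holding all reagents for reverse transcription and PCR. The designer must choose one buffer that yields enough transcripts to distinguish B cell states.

However a droplet is formed, its magnesium is available to every enzyme inside. Increasing MgCl₂ from 2 to 4 mM benefits RNA capture, but diminishes the share of ATAC reads in peaks (FRiP). Quenching and washing are thought to leave residual transposase, which fragments liberated DNA, and unbound adapters, which prime side reactions.

The appropriate buffer therefore combines 4 mM MgCl₂ with two suppressors, both added before vortexing. A decoy duplex that the primers cannot amplify, at 1 µM, sequesters Tn5. An adapter-complementary oligonucleotide with a blocked 3′ terminus, at 0.5 µM, captures adapters. Concentrations refer to the finished droplet, including the particle's volume. The expected outcome is FRiP close to that at 2 mM, with the RNA gain intact.

Transfer to vortexed emulsions requires verification. A single suspension is divided among both magnesium levels without suppressors and the higher level with either or both. FRiP and RNA UMIs per nucleus are then compared at a common depth. Different primers or transposase loads call for fresh titration and a check on barcoding efficiency. Designs that completely remove Tn5 and free adapters beforehand may need neither suppressor.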